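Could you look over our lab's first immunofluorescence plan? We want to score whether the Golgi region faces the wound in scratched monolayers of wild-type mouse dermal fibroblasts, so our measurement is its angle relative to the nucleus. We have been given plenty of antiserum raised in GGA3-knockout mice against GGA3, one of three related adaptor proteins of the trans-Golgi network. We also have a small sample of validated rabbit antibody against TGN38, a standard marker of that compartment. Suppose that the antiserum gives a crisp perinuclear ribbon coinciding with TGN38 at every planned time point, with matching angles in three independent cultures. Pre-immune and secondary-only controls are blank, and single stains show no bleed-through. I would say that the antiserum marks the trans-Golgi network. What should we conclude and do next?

The claim is that this antiserum marks the trans-Golgi network, and its job is to supply an angle. What else could draw the same ribbon?

My first thought is that it might recognise GGA1 or GGA2. A knockout mouse sees GGA3 as foreign, and although it should be largely tolerant of the two relatives it still makes, cross-reaction remains possible. Nothing in this design would reveal that, because all three proteins occupy the same compartment. But that also makes the ambiguity harmless here. An antiserum binding all three would point in the same direction. Staining knockout fibroblasts would address which protein is bound, which is no part of the claim.

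Could the ribbon be borrowed from the TGN38 channel? The single stains show no bleed-through. Could it come from using mouse serum on mouse cells? Cultured fibroblasts make no immunoglobulin, and the blank secondary-only and pre-immune controls dispose of that worry, along with pre-existing autoantibodies.

Perhaps the antigen sits on neighbouring Golgi cisternae or nearby endosomes that light microscopy cannot fully resolve from the network. I cannot exclude some contribution from those, but a structure too close to distinguish would give the same orientation, and the angles have been compared directly.

The possibility that could really hurt is a marker that moves after wounding. I know that GGA proteins cycle between cytosol and membranes, so a change in their recruitment could imitate or conceal Golgi reorientation. In that case, however, the signal should part company with TGN38, an integral membrane protein, at some stage. It coincides at every planned time point, and the angles agree in three independent cultures. The comparison has therefore tested the intended measurement in the intended cells over the intended period.

None of these alternatives threatens the scoring, and I am confident that the antiserum marks the trans-Golgi network well enough for this purpose. The lab should go ahead with the scratch experiments using the plentiful antiserum, describing it as a compartment marker validated against TGN38. No further control is needed.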